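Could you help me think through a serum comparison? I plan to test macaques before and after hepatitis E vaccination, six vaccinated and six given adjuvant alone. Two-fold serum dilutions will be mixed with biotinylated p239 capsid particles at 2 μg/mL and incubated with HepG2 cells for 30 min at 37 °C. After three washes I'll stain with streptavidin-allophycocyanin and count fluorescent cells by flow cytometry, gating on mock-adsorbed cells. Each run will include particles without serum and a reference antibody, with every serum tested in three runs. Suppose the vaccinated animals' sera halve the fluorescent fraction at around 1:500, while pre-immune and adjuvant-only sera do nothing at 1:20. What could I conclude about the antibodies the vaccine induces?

Fewer fluorescent cells should mean less capsid attached. The inactive pre-immune and adjuvant-only sera rule out general serum interference and an adjuvant effect. Could antibody simply hide the biotin from streptavidin? It would have to cover most of the many labels scattered over each particle while leaving the cell-binding surface free, which is unlikely. Since p239 displays the capsid's protruding domain, which mediates attachment and carries the main neutralizing epitopes, blocking here is a reasonable surrogate for neutralization, although infection itself isn't measured.

You could conclude that vaccination induces capsid-specific antibodies that block p239 attachment to HepG2 cells, with a half-blocking titre of about 1:500, at least 25-fold above the controls.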